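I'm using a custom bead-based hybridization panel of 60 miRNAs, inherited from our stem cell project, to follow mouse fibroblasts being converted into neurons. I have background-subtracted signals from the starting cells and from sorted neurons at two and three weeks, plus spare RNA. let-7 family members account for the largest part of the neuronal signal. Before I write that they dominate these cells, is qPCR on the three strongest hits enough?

No, because those assays cannot find something the panel missed. An unseen miRNA making up half the pool would double every share you report.

Start from what neurons should contain, especially miR-124 and miR-9. Check whether each has a bead and what its unfiltered signal is. miR-124 can go undetected on the nCounter human v1 assay, though that evidence is slim and says nothing about your beads. Synthetic RNA will test yours directly.

Run qPCR on your spare RNA for expected species that are absent or near background. Include at least two anchors, meaning miRNAs within the linear range of both assays, and confirm that their fold changes agree.

If an abundant target was missed, work out anchor signal × 2^(anchor Cq − target Cq) for each sample and anchor. Enter the average, flag it as qPCR-derived, and redo every total, share and rank. Then see whether let-7 still leads with each anchor alone.

Probe responses and reverse-transcription efficiencies vary, so exact figures need synthetic standards. With only 60 probes, describe the results as shares of the miRNAs assayed.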